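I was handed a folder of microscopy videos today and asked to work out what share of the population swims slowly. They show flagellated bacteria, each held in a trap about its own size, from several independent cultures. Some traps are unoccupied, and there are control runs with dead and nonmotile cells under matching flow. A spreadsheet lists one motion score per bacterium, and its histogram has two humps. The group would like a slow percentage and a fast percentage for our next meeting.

I could fit those humps in minutes, but I would be assuming that each bacterium behaves the same way throughout its video. In traps this snug, one cell can thrash, go quiet for a long stretch, and start again. If filming mostly caught the quiet stretch, I would misfile it as slow. Agreement among cultures wouldn't protect me, because all of them were trapped.

So I need a history for every cell. I'll pull out mean trap intensity over time and run a window of roughly 5 seconds across it, taking M(t) as the window's SD over an unoccupied trap's SD. The controls get the same treatment. I mustn't throw out cells at the nonmotile level, or much of the lower hump could vanish before I understand it.

To define quiet, I'll pool M with equal weight per cell. If it is bimodal, I'll fit two Gaussians and take the point where their weighted densities are equal. If it isn't, the group gets a continuous distribution.

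Then comes the part that matters most, which is seeing whether single cells occupy both levels. I'll plot their histories, measure the quiet stretches, and find q, each cell's fraction of quiet windows. Above 0.9 will mean persistently slow, below 0.1 persistently fast, and anything else switching. Those limits are guesses, so I'll shift them and the window width to see what changes.

I'll bring all three fractions and the video duration. If people insist on two, they get persistently slow over all cells, with the remainder described as capable of fast swimming. Mean q goes separately as time spent slow, and I'll say how many persistently slow cells I can't tell from nonmotile ones.

I don't know how biased the spreadsheet is, so I'll fit it too and compare. I'll also truncate the videos. If my slow fraction keeps sinking with added footage, it's an upper bound and we need longer videos. Neighboring windows share frames, so uncertainty must come from resampling cultures and cells. None of this gives me free-swimming speed.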